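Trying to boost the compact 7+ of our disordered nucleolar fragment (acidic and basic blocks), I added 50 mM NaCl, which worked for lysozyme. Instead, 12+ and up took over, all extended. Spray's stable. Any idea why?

Most likely the salt really opened your protein. A chain with acidic and basic blocks is held compact by attraction between those blocks, and 50 mM NaCl can screen that attraction, leaving extended conformers that pick up more charge. Lysozyme has a folded, disulfide-bonded core, so it doesn't respond that way. I'd drop the NaCl and go down in ionic strength instead.

Two other effects could contribute:

- Sodium may be hiding the 7+. Low charge states tend to collect the most adducts, which smear their signal and make the high states look dominant. Integrate the whole adduct envelope and compare absolute intensities. Desalting fixes this.
- If you raised the cone voltage or source temperature to clean up the salty spectrum, you may have unfolded compact ions, although cone voltage alone wouldn't readily explain higher charges. Restore your original settings.

The quickest test is to spray three samples at the same pH, protein concentration and settings: your original buffer, that buffer plus 50 mM NaCl, and that buffer plus an extra 50 mM ammonium acetate. If both additions favour 12+ and above, screening is the explanation. If only NaCl does, suspect a sodium or electrospray effect. Use a fresh tip for each and run the NaCl last, because sodium lingers.

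To get more 7+, exchange a fresh aliquot into 10 mM ammonium acetate near pH 7, then compare 10, 25, 50 and 150 mM at about 5 µM protein. Check for cloudiness and oligomers at the low end, since blocky nucleolar proteins can phase separate in low salt.

If that isn't enough, try about 10 mM triethylammonium acetate to lower the charge, but check the arrival time distribution, because the extra 7+ may not be the same conformer. And keep today's data: if SAXS or size exclusion confirms expansion with salt, you have good evidence that electrostatic contacts drive the compaction.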